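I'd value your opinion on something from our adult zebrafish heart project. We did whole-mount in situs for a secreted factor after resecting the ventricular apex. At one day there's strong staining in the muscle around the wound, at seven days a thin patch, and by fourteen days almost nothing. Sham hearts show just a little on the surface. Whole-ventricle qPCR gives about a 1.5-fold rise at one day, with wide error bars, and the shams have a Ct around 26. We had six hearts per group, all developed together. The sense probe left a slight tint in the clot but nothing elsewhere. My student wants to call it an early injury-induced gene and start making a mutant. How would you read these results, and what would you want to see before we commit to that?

I'd hold off on the mutant, because this could be a probe penetration artifact. A Ct of 26 suggests shams already express the gene, yet only their surface stains. Resection exposes muscle and healing seals it, which could explain your time course. A sense probe cannot test that. Local induction diluted in whole-ventricle RNA remains possible.

1. Resect an uninjured heart after fixation and stain it alongside the others. Signal at the cut implicates access.
2. Hybridize sections of sham and injured hearts, with cmlc2 as a positive control. This is the deciding experiment.
3. Repeat qPCR on border zone, remote muscle and sham apex, using four or more independent pools.

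If sections and qPCR both show border enrichment, go ahead. Uniform expression would mean dropping the injury-induced claim.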